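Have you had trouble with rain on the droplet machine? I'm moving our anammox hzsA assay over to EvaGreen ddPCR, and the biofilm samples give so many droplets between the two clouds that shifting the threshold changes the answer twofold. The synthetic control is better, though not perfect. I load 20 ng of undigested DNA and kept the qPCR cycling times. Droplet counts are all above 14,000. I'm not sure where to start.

I'd start with the cycling, because rain is common with transferred qPCR programmes and even your clean control shows some. The extra rain in the biofilm probably comes from inhibitors or long, poorly accessible DNA, followed by primer mismatches across hzsA variants. Your droplet counts are fine.

Assuming a Bio-Rad QX200, use 95 °C for 5 minutes, then 45 cycles of 95 °C for 30 seconds and annealing/extension for 2 minutes. Finish with 5 minutes at 4 °C and 5 minutes at 90 °C, ramping at 2 °C per second throughout. Keep primers around 100 to 150 nM, since qPCR concentrations raise the EvaGreen background. Run a gradient from about 52 to 62 °C on the control and one rainy sample, and choose the temperature giving the cleanest separation.

Next, run that sample at 20, 2 and 0.2 ng, both digested and undigested, with a blank. Use a few units per reaction of an enzyme that doesn't cut your amplicon. If digestion helps, accessibility was the problem, and it can also separate linked hzsA copies. If dilution helps, you had inhibition or too much DNA, so load less or clean up the extracts. In an anammox-rich biofilm, 20 ng can nearly saturate the droplets, so aim for roughly 100 to 2,000 copies per microlitre of reaction.

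If the control sharpens but the samples don't, suspect mismatches or side products. Mismatched targets usually improve with cooler annealing, while side products fade with warmer. Check the amplicon length too, as some hzsA pairs give products well beyond the ideal 60 to 200 bases, and a shorter one may be the real fix.

Some rain will remain with environmental DNA. Apply one threshold rule relative to each well's negative cloud, and once reasonable thresholds agree within about 10%, I'd get on with the samples.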